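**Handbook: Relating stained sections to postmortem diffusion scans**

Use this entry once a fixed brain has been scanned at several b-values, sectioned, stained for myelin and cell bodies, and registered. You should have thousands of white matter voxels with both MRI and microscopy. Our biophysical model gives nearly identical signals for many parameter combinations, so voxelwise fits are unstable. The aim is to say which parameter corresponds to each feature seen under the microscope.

The customary analysis takes one stain metric at a time, which lets density masquerade as dispersion. Disordered white matter tends to be less myelinated, and both traits reduce anisotropy. Only density moves the spherical mean, so a small inherited shift can hand a confident win to extra-axonal space replacing axons.

1. Calculate area fraction and structure tensor dispersion for both stains, and correlate them. A negative relation between myelin density and dispersion is the warning sign.
2. Reduce each shell to its l=0 (mean) and l=2 (anisotropy) invariants, so that tract direction drops out.
3. **Fit Y = Xβ with an intercept and every centred metric at once.** This matters most, because each slope now holds the others fixed. The intercept gives the baseline signal. Keep myelin dispersion in, as cell-stain dispersion cannot replace it.
4. Form Δy = βδ, with δ spanning the metric's 0.1th to 99.9th percentiles. Bootstrap voxels for its covariance C, so that uncertain measures count less.
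5. Simulate about 20,000 parameter sets from tissue-appropriate priors. Perturb each parameter, trading fractions in pairs to preserve their sum. Learn the signal derivative's mean μ and covariance Σ as functions of baseline signal. This avoids fitting the model.
6. Score candidates using Δy ~ N(aμ, a²Σ + C). Integrate over positive and negative a, since the change is unknown, and normalise across candidates.
7. Rerun each metric singly. A changed winner exposes shared variance.
8. Overlay observed and predicted patterns and calculate their chi-squared distance, because the best of several bad candidates can still approach 100%. Pure dispersion should leave every shell's mean steady. Record poor matches as unexplained.

Support for this procedure is still thin, so always run the last two checks. It considers one parameter or swap at a time and cannot correct for unstained structures, including unmyelinated axons.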